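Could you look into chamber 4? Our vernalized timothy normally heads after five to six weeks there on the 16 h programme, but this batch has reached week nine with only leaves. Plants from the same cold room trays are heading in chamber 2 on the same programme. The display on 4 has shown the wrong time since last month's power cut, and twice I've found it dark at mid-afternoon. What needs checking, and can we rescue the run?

Most likely the power cut upset the programme and chamber 4 is giving short days, which keep timothy vegetative. Chamber 2 largely clears the plants and their cold treatment. I would expect the run to be recoverable.

Check in this order:

1. Read the programme actually running, including every step, as it may have reverted to a default. Photograph the settings, then correct the clock and re-enter 16 h. A shifted clock could explain the dark afternoons, but would not by itself prevent heading.
2. Log light and temperature at plant height for 48 hours, ideally starting before the reset. Irregular dark spells suggest a faulty relay or overheating cutout and need an engineer.
3. Compare lamps and temperature with chamber 2. Failed lamp banks, especially any incandescent or far-red ones, or excess heat can also delay heading.

Move the plants to chamber 2 now if there is room, or to a glasshouse lit to 16 to 18 h. They should not need chilling again. Slit a few large tillers under a dissecting microscope: developing heads mean a shorter wait, while vegetative tips mean up to another five or six weeks.

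The plants will serve for crossing or seed, but their heading dates will not be comparable with other runs. Have the controller's backup battery checked before the next batch.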